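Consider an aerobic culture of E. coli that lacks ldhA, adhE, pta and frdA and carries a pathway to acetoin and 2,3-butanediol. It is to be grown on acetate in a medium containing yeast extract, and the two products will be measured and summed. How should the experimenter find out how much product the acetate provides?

Write the titer as T = B + N, where B is what forms without acetate and N is what acetate adds. An acetate-free culture measures B, so N = T − B.

In this strain, yeast extract feeds production so well that B nearly equals T. Subtraction therefore leaves almost nothing, and a useful N requires a different medium.

Simply dropping the extract prevents growth on 5 g/L acetate, but aspartate restores it, with B just under T/3. So use defined medium with 5 g/L acetate, vitamins and 0.88 g/L aspartate given once at inoculation, and keep subtracting B.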